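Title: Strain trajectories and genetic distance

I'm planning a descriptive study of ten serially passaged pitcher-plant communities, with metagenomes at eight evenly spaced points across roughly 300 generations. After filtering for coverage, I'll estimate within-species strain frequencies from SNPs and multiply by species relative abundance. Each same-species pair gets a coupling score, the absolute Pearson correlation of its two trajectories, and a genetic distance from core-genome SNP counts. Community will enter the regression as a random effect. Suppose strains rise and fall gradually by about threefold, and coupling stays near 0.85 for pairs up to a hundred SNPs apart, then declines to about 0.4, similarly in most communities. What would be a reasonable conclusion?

A cell in these cultures repeatedly experiences dilution, fresh nutrients, growth and starvation. Samples taken at the same stage of passage record its lineage's net success over roughly 40 generations. Near-identical relatives should respond similarly to those cycles, while more distant ones have more opportunity to differ.

Pearson correlation on eight points could mislead if one bloom or crash dominated. Gradual threefold changes offer little such leverage, and an artefact would have to favour close pairs across most communities to create a gap from 0.85 to 0.4. A rank correlation should therefore give much the same picture. The lower plateau needs care, however: unrelated eight-point series give an absolute correlation of roughly 0.3 on average, and smooth series give more.

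Both strains also share the species abundance multiplier, so any pair with a steady ratio will correlate strongly. That limits the mechanism that can be inferred, but a steady ratio is itself a form of tracking together, provided the distinguishing SNPs are adequately covered. Inspecting signed correlations will confirm that high scores reflect parallel movement rather than replacement.

The reasonable conclusion is descriptive: strains within about a hundred core SNPs have closely coupled trajectories, and coupling weakens at greater distances, reproducibly across these communities. The value of 0.4 may represent little or no coupling beyond chance. The pattern is consistent with close relatives being ecologically similar, but does not show that they interact, that those SNPs cause the divergence, or that a hundred SNPs is a universal boundary.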